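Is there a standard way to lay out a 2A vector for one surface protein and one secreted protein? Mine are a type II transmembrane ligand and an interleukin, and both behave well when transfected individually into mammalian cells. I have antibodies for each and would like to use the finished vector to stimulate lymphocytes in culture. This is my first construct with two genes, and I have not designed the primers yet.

Most people would lead with the interleukin, so that the ligand gains only an N-terminal proline and its binding end stays untouched. Unfortunately, that layout can leave hardly any ligand on the cell. The interleukin still comes out at ordinary levels, which makes the failure easy to overlook.

Start with the ligand instead. Design your primers to join the Kozak sequence, the entire ligand without its stop codon, T2A, and the interleukin with its signal peptide and a stop. The ligand's own signal anchor handles targeting, so do not add a leader. Around twenty extra residues will remain on its outer end. They may reduce potency, but that is a much better trade than having almost nothing displayed.

Treat this as a starting hypothesis, since it has support from just one ligand and cytokine combination. Clone the opposite order as well, and include cotransfected single-gene plasmids, using the same total mass of DNA throughout. After roughly two days, require both surface staining by flow cytometry and secretion by ELISA. Take whichever construct passes both into your lymphocyte assay.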